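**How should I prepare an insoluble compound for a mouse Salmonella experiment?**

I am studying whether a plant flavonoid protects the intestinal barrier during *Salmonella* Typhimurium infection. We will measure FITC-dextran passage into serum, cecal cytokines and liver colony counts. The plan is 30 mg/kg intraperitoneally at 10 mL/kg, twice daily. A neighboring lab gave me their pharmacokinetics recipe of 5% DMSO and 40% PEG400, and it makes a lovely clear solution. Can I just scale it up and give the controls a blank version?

**Best answer**

I would begin with a different carrier, because this one can act on all three of your measurements. DMSO and PEG are both anti-inflammatory, and PEG400 at that concentration stops *Pseudomonas aeruginosa* from growing. During *Pseudomonas* infection, the mixture can lower organ counts, cytokines and gut permeability even when injected at a separate site. With frequent dosing, you could lose about half of the permeability signal.

A blank version does not solve this. If it has already tightened the barrier, your flavonoid has less to repair and may appear useless. Inactivity therefore comes ahead of solubility.

That warning rests on a single mouse burn model. *Salmonella* and twice-daily dosing may behave differently, and the recipe may be fine for your neighbors' purposes. You can find out what suits yours as follows.

You need 3 mg/mL, from 30 mg/kg divided by 10 mL/kg. Make 10–20% w/v 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin in sterile water, and sonicate the dry flavonoid into it. Verify pH and tonicity, filter-sterilize when clear, and confirm content and stability. Your fallbacks are suspensions in carboxymethylcellulose or hydroxypropylmethylcellulose, or corn, sesame or cottonseed oil, which must never be injected into a vein.

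Do not assume that any replacement is inert. Record growth curves for your *Salmonella* strain in plain medium, in each ingredient and in the finished carrier, all with the same nutrient concentration. Watch for delays as well as outright inhibition.

Then do the check that matters most. Give infected mice either drug-free carrier or the same volume of saline, intraperitoneally and twice daily, and take all three measurements. Use the carrier only if it moves them little compared with what you expect from the flavonoid.

Carry both control groups into the full experiment. Should nothing work without DMSO or PEG, keep cumulative exposure as low as possible and calculate animal numbers for the smaller difference that remains.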